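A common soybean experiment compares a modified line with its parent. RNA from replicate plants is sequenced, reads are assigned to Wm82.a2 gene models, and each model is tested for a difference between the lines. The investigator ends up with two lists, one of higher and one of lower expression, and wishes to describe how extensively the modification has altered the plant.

The natural first move is to tighten the thresholds for significance, fold change and abundance, then discard splice variants. This leaves one source of error intact. Dozens of Wm82.a2 models are segments of ribosomal DNA, which collect reads from residual rRNA. When one group carries more rRNA, they can meet every threshold as a block, and a single difference is counted dozens of times. They may supply a quarter to a third of one list, although evidence on the size is limited.

Identify them by sequence, because their protein annotations can mislead. Search all transcripts against nuclear and organellar rRNAs, starting at about 90% identity over 100 bases, and review marginal hits. Exclude the flagged models before normalization and testing, and tabulate higher and lower genes both with and without them. Retain ribosomal protein genes, which yield true mRNAs.

Finally, plot each library's proportion of rRNA reads by group and extraction batch. Low, balanced proportions imply little distortion. Unequal ones may reflect handling or biology, and establishing a biological change requires an independent assay on unselected RNA.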